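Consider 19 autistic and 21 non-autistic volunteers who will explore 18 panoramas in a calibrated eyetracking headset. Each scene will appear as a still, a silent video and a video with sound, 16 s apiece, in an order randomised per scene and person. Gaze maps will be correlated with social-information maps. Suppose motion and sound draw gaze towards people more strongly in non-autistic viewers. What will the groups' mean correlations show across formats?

Let's put still, silent video and video with sound along the horizontal axis, and the gaze-to-social-map correlation up the vertical one. When more looking time lands on socially informative regions, that correlation generally rises. We then need to ask whether anything would stop the supposed difference in attraction from appearing there.

Each person sees each panorama three times, so familiarity could change where they look. To create a false format effect, it would have to line up with format. Because order is randomised for each scene and person, it should mostly add noise, perhaps softening the effect a little.

We might also worry that people in the videos move away from the regions marked as social. Following them could then lower the correlation with a fixed map. That would require substantial movement beyond the mapped regions in many scenes. Gestures and conversation stay largely in place, and nothing here suggests widespread mismatch, so we have little reason to expect it to erase the pattern.

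We should therefore expect the lines to diverge. The non-autistic mean should rise from stills to silent video and again with sound, while the autistic mean rises less or stays fairly flat. The non-autistic advantage should be greatest for video with sound, giving a group-by-format interaction. The supposition doesn't tell us whether the groups differ for stills, or whether this sample will make the interaction statistically significant, but it does predict its direction.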